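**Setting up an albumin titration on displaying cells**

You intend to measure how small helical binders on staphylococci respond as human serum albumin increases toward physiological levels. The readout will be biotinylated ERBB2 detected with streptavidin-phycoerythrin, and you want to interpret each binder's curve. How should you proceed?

Run an unrelated protein that binds ERBB2 but not albumin beside your candidates and a non-binder at every albumin concentration. Cover 0 to 600 µM, include 300 µM, and keep the target constant.

High albumin increases the signal from proteins that continue binding. Non-binders stay at background, so subtracting them leaves that increase in your data.

Suspect competition when a candidate falls while the unrelated binder holds or rises. When both rise, claim neither better affinity nor freedom from competition, and report retained binding.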